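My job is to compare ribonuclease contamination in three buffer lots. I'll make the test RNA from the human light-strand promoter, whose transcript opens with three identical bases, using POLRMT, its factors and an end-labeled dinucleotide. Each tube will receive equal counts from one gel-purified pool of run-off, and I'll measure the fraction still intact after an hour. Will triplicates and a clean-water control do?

Everything here starts from a tiny primer on a run of one base, where a perfect match doesn't ensure useful extension. At this promoter the dinucleotide does slip and make dead ends. If I were measuring promoter strength, I'd expect an underestimate, and would use the 5′-phosphorylated +1 to +3 trimer, which works despite being a homopolymer, whereas the +2 to +4 trimer primes poorly.

But those losses can only bias an answer that depends on how much RNA gets made. Mine begins after purification, with equal counts from a common pool. Dead ends are left behind on the gel, and any slightly slipped transcripts are shared among all tubes. I'll use the dinucleotide as planned, with triplicates of each lot and of the water control.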